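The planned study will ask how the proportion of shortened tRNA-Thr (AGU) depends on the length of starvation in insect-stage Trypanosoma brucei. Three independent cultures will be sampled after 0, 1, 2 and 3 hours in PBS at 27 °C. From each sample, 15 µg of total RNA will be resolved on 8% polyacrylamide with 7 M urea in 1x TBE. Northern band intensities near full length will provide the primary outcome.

Band identity will be settled before quantification, because tailless tRNA-Thr migrates above intact tRNA-Thr under these conditions, despite having three fewer nucleotides. Scoring by length would invert the outcome.

We will first attempt assignment by 3′ end. Alkali-deacylated RNA will be blotted with and without adapter ligation on a splint requiring complete CCA, and the body-probed band that shifts will count as intact. Leader and trailer probes will test for precursors. Ambiguity will prompt a ligation-efficiency check and sequencing of excised bands.

We will report trimmed/(trimmed + intact), excluding halves, with the upper band as trimmed by default.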